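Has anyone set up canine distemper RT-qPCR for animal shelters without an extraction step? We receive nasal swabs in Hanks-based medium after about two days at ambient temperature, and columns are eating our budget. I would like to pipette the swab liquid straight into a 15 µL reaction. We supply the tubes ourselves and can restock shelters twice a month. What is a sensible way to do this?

Nasal swabs collect RNases along with virus, so RNA can start disappearing at the shelter. Protection therefore has to be waiting in the tube. Hanks medium does not provide it, and it inhibits reactions above roughly 5–10% of their volume.

Send out 1 mL aliquots of 0.4 mg/mL proteinase K in nuclease-free water alone. People tend to hold the enzyme back for fear it will go off, but it lasts through a two-week restocking cycle at room temperature. It also lets you treat samples before removing a cap.

No later than three days after collection, run the closed tubes through 37°C for 30 minutes and 75°C for another 30. Validate both virus and protease inactivation, because leftover protease attacks your reaction enzymes. You can then load up to 10 µL per 15 µL reaction if your mix is concentrated enough. Expect signals two or three cycles later than with columns, so weak positives may be missed.

I would treat this as unproven for distemper and for summer heat. Run paired swabs through your current workflow before switching, and collect separately for antigen tests or culture.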